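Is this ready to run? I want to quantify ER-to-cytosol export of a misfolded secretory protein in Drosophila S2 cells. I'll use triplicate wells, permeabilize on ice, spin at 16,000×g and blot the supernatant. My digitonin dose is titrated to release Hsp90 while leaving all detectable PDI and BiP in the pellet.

Best answer: Most people would worry about ER rupture, but your titration covers that.

I'd question equating a sample with a compartment. Whatever is sampled from next door gets credited to the place you meant to measure. In microscopy, a membrane tension probe shows an apparently tense rim even at retracting cell edges, probably because the optical slice catches neighbouring membrane curving off the glass.

Your slice is the supernatant, and the neighbours are small transport vesicles. They survive this spin in human cell extracts, so I suspect you'll overestimate export too.

PDI and BiP largely stay out of those vesicles, so your band is only an upper bound on free protein extracted. Add 30 minutes at 100,000×g and 4°C, and confirm removal of a vesicle marker such as fly ERGIC-53. Then try trypsin on both supernatants. Free substrate should vanish, whereas enclosed substrate should survive until you add detergent.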